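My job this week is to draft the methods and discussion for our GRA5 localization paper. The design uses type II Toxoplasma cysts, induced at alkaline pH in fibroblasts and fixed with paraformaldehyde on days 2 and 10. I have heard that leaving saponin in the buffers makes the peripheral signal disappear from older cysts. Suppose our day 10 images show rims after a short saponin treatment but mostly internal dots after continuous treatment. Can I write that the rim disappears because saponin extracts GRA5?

Not as an established fact. I can say outright that the loss is a processing artifact. Continuous 0.01% saponin removes peripheral staining from most day 10 cysts and hardly any at day 2, while one 10-minute treatment followed by detergent-free buffers preserves it. Extraction is the leading explanation, but a protein that stayed put and became unrecognizable to the antibody would leave the same dark edge.

My sentence will be: "Prolonged saponin exposure causes artifactual loss of peripheral GRA5 staining in mature cysts, most likely through extraction, although reduced antibody recognition could also account for it."

The dots would not settle the matter. They could be GRA5 dislodged from the edge, or a resident matrix population that antibodies fail to reach after the short treatment. I will describe them without assigning an origin, and I won't call an unlabeled interior empty.

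In the methods, I will explain that we need both preparations, since brief saponin also leaves day 2 walls unstained by Dolichos lectin. I will report the artifact firmly, offer extraction as its likely cause, and make no claim of relocalization.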